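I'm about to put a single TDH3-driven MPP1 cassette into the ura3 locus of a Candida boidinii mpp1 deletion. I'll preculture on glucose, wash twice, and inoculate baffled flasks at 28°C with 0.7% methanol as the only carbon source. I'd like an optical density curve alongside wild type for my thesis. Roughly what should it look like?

Your cassette asks a constitutive promoter to stand in for one that responds to the very change of medium you are making. Such substitutions can fail because "strong" describes the promoter in the old medium, while the level it must match is the induced one in the new medium.

On methanol, wild type raises MPP1 expression sharply. Your cells will lack that rise, and the Mpp1 they made on glucose will dwindle. They will underexpress both alcohol oxidase, which makes formaldehyde, and dihydroxyacetone synthase, which consumes it. You could easily blame the outcome on a broken cassette.

Expect a flat curve, however healthy the preculture. One TDH3-driven copy doesn't support methanol growth in C. boidinii. Even three fall short of the induced native transcript level, giving slow growth with lingering formaldehyde.

Build verified one-, two- and three-copy strains, plus a native-promoter complement. Follow activator and target transcripts from before the shift through four hours, and growth for several days. For formaldehyde, mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm. Persistence suggests imbalance, while none in a nongrowing culture suggests little methanol oxidation. Regaining growth doesn't imply a normal response to methanol concentration, so use the native-promoter strain wherever you need wild-type behaviour.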